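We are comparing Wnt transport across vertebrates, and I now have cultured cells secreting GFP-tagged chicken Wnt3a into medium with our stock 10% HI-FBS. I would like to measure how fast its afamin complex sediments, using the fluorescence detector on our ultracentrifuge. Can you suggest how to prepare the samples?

Harvesting from stock medium is the natural choice, but it may leave you little complex to measure. "HI" means heat-inactivated, and treatment at 56 °C reduces serum's ability to form Wnt3a–afamin. Expect a faint 7 S peak and mostly larger assemblies, which apparently still signal and hold about half the fluorescence even without heating.

Grow fresh cultures in unheated serum. Alongside them, use the same lot heated, with and without purified afamin, and compare 7 S areas. You need those controls because this behavior is known mainly for the mouse protein.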